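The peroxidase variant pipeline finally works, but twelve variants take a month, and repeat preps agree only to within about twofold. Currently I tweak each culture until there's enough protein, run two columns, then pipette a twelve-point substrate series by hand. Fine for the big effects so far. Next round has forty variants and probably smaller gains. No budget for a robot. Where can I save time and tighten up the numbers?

Standardise expression, drop to one column, and normalise to haem, since variable haem loading is my first suspect for the twofold scatter.

1. Grow 24 small cultures at a time under one condition, with wild type in every batch. For soluble E. coli expression, try autoinduction at 20 °C with 0.5 mM aminolevulinic acid. Use one parent gene throughout and scale up poor producers instead of tweaking them, since codon usage and expression temperature may affect folding and hence apparent kcat.
2. Use parallel affinity spin columns, then desalt.
3. Quantify by Soret absorbance, and flag low Soret/A280 ratios.
4. Screen three independent cultures per variant in plates with a multichannel pipette, using one substrate concentration well below Km and one near saturation. Dilute peroxide fresh daily.
5. Save second columns and full curves for the best five or so.

First, run six independent wild-type preps through this. Their scatter tells you how small a gain you can believe.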